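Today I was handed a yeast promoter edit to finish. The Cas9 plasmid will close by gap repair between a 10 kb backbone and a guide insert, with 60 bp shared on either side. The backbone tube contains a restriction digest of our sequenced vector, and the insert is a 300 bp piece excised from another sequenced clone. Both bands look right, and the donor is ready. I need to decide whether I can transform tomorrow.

A backbone this long would make me pause if it were an amplicon with primer-added overlaps, because those can be incomplete without changing the band. But both my pieces were cut from verified plasmids, so their ends are set by the restriction sites. An extra PCR to check them would add nothing useful.

I'll transform tomorrow with backbone, insert and donor, and include a backbone-only plate for background. Afterwards I'll genotype colonies, record the edited fraction and sequence the promoter in the clone I save.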